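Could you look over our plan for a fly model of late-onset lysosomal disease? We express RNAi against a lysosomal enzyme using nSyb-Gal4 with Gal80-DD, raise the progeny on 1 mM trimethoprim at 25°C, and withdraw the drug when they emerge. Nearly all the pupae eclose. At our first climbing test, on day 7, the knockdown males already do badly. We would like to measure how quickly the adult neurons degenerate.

Reporting this as rapid adult degeneration could assign to one week damage that began in the embryo or larva. Trimethoprim gives only partial repression of nSyb-Gal4 at 25°C, and impaired flies can still eclose in normal numbers.

The change that matters most is colder rearing. Set the knockdown and control-RNAi crosses on 1 mM trimethoprim at 18°C and leave them there through pupation, which takes about three weeks. Put newly emerged adults on drug-free food at 25°C. Test climbing on day 1 and weekly afterward, with five or more cohorts of 10–15 males per genotype. A gap on day 1 points to developmental leak, whereas a matched start lets you interpret the later slope.

Also score the lysosomal defect itself. Examine larvae raised at each temperature with and without drug, then day-1 and older brains. A hairpin can do harm even where a reporter is undetectable.

Support for this schedule is narrow, so pilot it with your line, and describe early knockdown as strongly reduced rather than eliminated.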